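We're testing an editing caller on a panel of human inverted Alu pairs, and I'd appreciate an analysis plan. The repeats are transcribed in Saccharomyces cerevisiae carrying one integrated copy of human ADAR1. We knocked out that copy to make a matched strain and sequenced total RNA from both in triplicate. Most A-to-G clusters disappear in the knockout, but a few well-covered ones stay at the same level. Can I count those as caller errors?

You can. Surviving clusters deserve caution in mammalian cells, where ADAR2 may go on editing repeats without ADAR1. Your host is budding yeast, which has no ADAR enzymes of its own. Removing the integrated gene removed the only enzyme that edits these duplexes, so the matched strain is the right control.

1. Combine the ADAR1-positive replicates for discovery. Group matching mismatch types within 100 nucleotides, and begin with at least five sites per group. Handle lone sites separately.
2. Measure G/(A+G) across each cluster's reference adenosines in both strains, wherever coverage is adequate.
3. Treat a loss of 85% or more as real editing, a steady level as an error, and a partial loss as undecided.
4. Inspect the errors for differences between your constructs and the reference, or for reads assigned to the wrong Alu copy.

Evidence on residual editing in other systems is mixed, and your own baseline is easy to verify. Run the caller on the knockout by itself and confirm that editing-type clusters do not stand out above C-to-T and G-to-A noise. Then report your precision.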